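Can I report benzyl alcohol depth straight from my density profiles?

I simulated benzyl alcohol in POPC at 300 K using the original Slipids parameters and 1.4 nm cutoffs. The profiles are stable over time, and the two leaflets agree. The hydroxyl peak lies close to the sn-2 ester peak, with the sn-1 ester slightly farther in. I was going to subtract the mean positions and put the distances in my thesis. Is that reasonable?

Yes, go ahead. Esters become doubtful depth markers with the 2020 Slipids update, which improves headgroup and glycerol order in POPC but distorts the upper sn-1 chain and places both esters level, even though the area looks fine. You used the original parameters, so that refit plays no part here, and your sn-1 ester is deeper, as expected.

Center each frame on the bilayer, calculate ⟨|z(hydroxyl)|⟩ − ⟨|z(ester)|⟩ for each ester, and attach block-averaged errors. State your version, and avoid detailed claims about glycerol contacts, which it describes less well.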